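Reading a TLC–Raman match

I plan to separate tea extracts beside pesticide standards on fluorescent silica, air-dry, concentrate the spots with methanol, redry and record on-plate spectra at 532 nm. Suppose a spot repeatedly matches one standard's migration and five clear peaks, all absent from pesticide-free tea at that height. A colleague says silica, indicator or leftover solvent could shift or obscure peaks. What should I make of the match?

The natural reading is that the spot contains that pesticide. It agrees with the standard in two different properties, migration and vibrational spectrum, and it does so repeatedly.

For your colleague's concern to overturn this, the plate or solvent would have to supply those five peaks, or move another compound's peaks into just the right positions. Adsorption on silica can shift bands slightly, but your standard sits on the same silica and receives the same treatment, so it shares those shifts. The indicator and any solvent remaining after drying would also be present in the pesticide-free tea lane, where the five peaks are absent at that height. That comparison likewise argues against an ordinary tea constituent as their source.

Background from the plate could obscure weak bands, which would matter if you were trying to interpret a missing signal near the detection limit. However, obscuring peaks makes a real residue harder to recognise, and you have five clear ones. It offers no plausible way to create a matching pattern at the matching position.

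The match therefore holds. You have strong evidence that the extract contains that pesticide, and you can report the identification on the basis of its migration, the five matching bands and their absence from the blank tea.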